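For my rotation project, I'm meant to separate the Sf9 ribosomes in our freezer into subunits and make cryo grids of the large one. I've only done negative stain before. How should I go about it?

Split them with puromycin and high salt, then separate the subunits on a sucrose gradient. Start with about 20 A260 units in 20 mM HEPES pH 7.5, 500 mM KCl, 2 mM magnesium chloride and 1 mM DTT, keeping everything RNase-free. Add 1 mM puromycin to release nascent chains, and incubate for 15 minutes on ice, then 15 at 30 °C.

Run 10 to 30% gradients in the same buffer with 5 mM magnesium, for roughly four hours at 38,000 rpm in an SW41 at 4 °C. Collect the 60S peak, which follows the 40S from the top. If much 80S remains, lower the magnesium next time.

Sucrose reduces contrast, but keep some, since free subunits can clump and lose peripheral order without it. Dilute the pool sixfold with HEPES containing 20 mM potassium acetate, 5 mM magnesium acetate and 10% sucrose, giving about 12% sucrose and 100 mM potassium. Bring it to about 1 µM using a 100 kDa concentrator. Check a diluted sample by negative stain, and snap-freeze spare aliquots.

For cryo, dilute tenfold into HEPES with 100 mM potassium acetate and 5 mM magnesium acetate. The resulting 1.2% sucrose is a starting point for Sf9, so check clumping and contrast. Apply 3 µL at about 100 nM (A260 around 3 to 4) to glow-discharged holey grids with 2 nm continuous carbon. Wait 30 seconds at 4 °C and full humidity, blot for two to five seconds across several grids, and plunge into liquid ethane. Without the carbon film, use a stock three to five times as concentrated. Have someone train you on ethane handling, and practise with buffer first.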